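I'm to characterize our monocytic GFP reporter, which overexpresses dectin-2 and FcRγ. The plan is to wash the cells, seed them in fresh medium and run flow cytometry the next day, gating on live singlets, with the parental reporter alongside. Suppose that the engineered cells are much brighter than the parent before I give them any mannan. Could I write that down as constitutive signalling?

Autofluorescence from dead cells or clumps is the obvious worry, but the gate deals with that.

What bothers me is that washing only removes what isn't part of the sample. If the activating input comes with the material, my blank is already a partial treatment. I remember that enzymes made in E. coli can emerge phosphorylated, probably by bacterial kinases. They look active on their own, and an added kinase seems almost irrelevant.

What comes with my cells? They are covered in glycans, and dectin-2 can bind mammalian high-mannose structures. With so much FcRγ, feeble binding could well produce plenty of GFP. I'd probably be labelling a ligand response as constitutive.

So my working hypothesis should be self-recognition. I'll add receptor-only and adaptor-only lines, then compare ordinary medium with 25 mM mannose to occupy the receptor and 25 mM galactose as the control. GFP lingers, so I need about 48 hours of culture before the 16-hour mock stimulation. A drop with mannose alone would support the hypothesis, provided that a dectin-1 response survives. Leftover signal could be incomplete competition, old GFP or spontaneous activity.

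Nor will I call this line better for being brighter or having a lower EC50, since it may convey less about dose. I'll run ten doses and compare its channel capacity with the receptor-only line's.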